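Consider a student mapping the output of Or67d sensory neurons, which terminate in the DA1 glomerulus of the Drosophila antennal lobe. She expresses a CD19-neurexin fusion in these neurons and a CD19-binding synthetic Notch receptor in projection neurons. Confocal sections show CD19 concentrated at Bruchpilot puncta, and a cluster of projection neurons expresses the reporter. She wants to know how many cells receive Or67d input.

Counting every fluorescent cell would probably overestimate connectivity. Neurexin fusions can label projection neurons of other glomeruli even when enriched at active zones, most likely because residual ligand activates receptors at nonsynaptic contacts. The targeting domain must be chosen by whether non-partners stay unlabeled.

The best starting constructs place CD19's extracellular domain after the transmembrane segment of neuronal synaptobrevin or at the amino terminus of syndecan. Pair each with a receptor bearing neuroligin's intracellular domain, restricted to projection neurons across many glomeruli. A membrane-bound reporter makes dendrites traceable.

The decisive measurement is the number of labeled uniglomerular neurons whose dendrites lie outside DA1. Reject any ligand for which this exceeds the count in driverless flies. Score multiglomerular neurons separately, since they may be real partners.

Next, compare DA1 labeling with known cell numbers, staining for tagged receptor before interpreting absences. Repeat the specificity count after any dose increase. The evidence covers few glomeruli and laboratories report mixed results, so verify even the preferred fusions. New partners remain candidates until electron microscopy or paired recordings confirm them.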